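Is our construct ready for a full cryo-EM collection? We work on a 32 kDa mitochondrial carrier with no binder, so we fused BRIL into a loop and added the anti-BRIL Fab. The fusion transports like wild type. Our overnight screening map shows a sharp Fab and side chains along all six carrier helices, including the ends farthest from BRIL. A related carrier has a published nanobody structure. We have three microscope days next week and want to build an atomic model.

Yes, collect with this construct. BRIL causes trouble when its junction bends, so that alignment on the Fab smears the target. In that case it is worth grafting a relative's nanobody-binding loop onto the protein and enlarging the nanobody with NabFab. But you already see side chains throughout the carrier, even far from the fusion, where bending would blur them most. Your attachment is rigid enough, and transport is intact. Use the same grid conditions, refine as usual and build the model, treating the fusion site as engineered.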